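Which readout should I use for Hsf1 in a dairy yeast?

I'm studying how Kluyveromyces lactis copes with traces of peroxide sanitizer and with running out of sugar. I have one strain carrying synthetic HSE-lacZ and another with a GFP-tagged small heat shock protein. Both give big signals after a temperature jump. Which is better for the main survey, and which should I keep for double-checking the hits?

Use both throughout, and count a repeatable response in either as a candidate. For each stress, run a dose and time series in exponential cells, divide treated by mock, and keep whichever reporter responds. Then mutate its heat shock elements to test Hsf1 dependence.

Good heat induction guarantees little else. In baker's yeast, HSE-lacZ can sense peroxide but scarcely show starvation, while tagged Hsp26 and Btn2 can behave oppositely. Insisting on agreement could erase both of your effects. Labs report mixed outcomes, so let those series show what holds in K. lactis.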